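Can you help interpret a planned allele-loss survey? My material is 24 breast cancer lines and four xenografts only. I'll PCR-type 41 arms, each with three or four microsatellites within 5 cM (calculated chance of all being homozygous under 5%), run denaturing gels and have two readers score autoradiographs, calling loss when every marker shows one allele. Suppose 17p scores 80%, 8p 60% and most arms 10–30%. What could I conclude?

Without matched normal DNA, I need to weigh inherited homozygosity against real loss. A chance rate below 5% gives at most about 1.4 false calls per arm among 28 samples. Against that, 17p has about 22 calls, 8p about 17, and most arms three to eight. Linkage disequilibrium could raise the chance rate, but it is generally weak between microsatellites spread over centimorgans. Even a doubling would affect only my reading of the lowest arms.

Could normal DNA hide losses, particularly on a saturated autoradiograph? The lines have no stroma, and established xenografts have mostly mouse stroma, which human microsatellite primers generally don't amplify. I therefore expect clean single-allele patterns where loss is complete.

I also need to compare the peaks with general chromosomal instability. A background near 20% predicts roughly six calls per arm, give or take two. Counts of 17 and 22 lie far beyond that, even across 41 arms.

I would conclude that the sampled regions of 17p and 8p undergo frequent, preferential allele loss in this panel, consistent with selection against tumour suppressors, with TP53 an obvious candidate on 17p. The 10–30% elsewhere probably reflects background loss plus a little inherited homozygosity. Individual calls remain presumptive, and the survey doesn't establish whole-arm loss, distinguish deletion from copy-neutral loss, or give frequencies for primary tumours.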